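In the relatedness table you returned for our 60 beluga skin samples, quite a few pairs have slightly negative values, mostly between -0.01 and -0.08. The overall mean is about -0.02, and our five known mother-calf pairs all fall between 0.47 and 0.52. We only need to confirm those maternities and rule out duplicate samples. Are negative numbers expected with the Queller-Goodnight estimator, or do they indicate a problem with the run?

Yes, small negative values are expected, and nothing here suggests a problem with the run. Queller-Goodnight measures allele sharing relative to the sample's allele frequencies, so unrelated pairs scatter around zero. Estimating those frequencies from the same 60 animals pulls the mean to about -1/(n-1), or -0.017, which matches yours. Your mother-calf pairs sit at the expected 0.5.

To finish the job:

1. Confirm that each mother and calf share an allele at every locus, since full siblings also average 0.5. Recheck any isolated mismatch for allelic dropout or a null allele.
2. Look for duplicates, which will have relatedness near 1. Compare genotypes directly too, allowing one or two mismatches so that typing errors don't hide a resampled whale.

Report the negative values as they are, since setting them to zero biases averages upwards.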